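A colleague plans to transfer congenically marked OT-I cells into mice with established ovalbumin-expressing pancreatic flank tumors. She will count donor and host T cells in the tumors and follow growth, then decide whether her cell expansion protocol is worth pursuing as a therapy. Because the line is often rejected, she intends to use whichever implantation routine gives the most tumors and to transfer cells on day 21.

Give the same transfer, at a similar tumor size, to mice whose immunity was left intact at implantation. Choosing a routine on yield alone could make a useful cell product look ineffective.

The routine worth piloting is 200 µg of depleting anti-CD8, injected once intraperitoneally at inoculation. It produces dependable take for at least one antigenic pancreatic line, and host CD8 cells return in approximately three weeks. She should compare it with isotype, count blood CD8 cells near day 3 and weekly, and adopt it if take improves and counts drop, then nearly normalize before transfer.

Recovery does not certify the host response, however. In certain models, blocking trafficking or CD40L at implantation prevents later cures by radiation plus anti-CTLA4 despite reassuring cell numbers. Whether anti-CD8 compromises a day 21 transfer is an open question. She should stain tumor-specific CD8 cells from both groups' tumors for the residency marker CD103, gating host and donor separately.

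Approve the plan with the undepleted arm added, and keep her protocol if it works there.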